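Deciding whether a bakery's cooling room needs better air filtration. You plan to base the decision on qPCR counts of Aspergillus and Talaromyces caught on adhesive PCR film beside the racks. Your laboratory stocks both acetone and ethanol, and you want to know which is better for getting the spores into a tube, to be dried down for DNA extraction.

A quick negative could wrongly clear the room, because either solvent route can lose the whole qPCR signal. Use neither, and bead-beat the loosely folded film in lysis solution. On limited evidence, Microseal 'B' processed this way with PowerSoil Pro can yield about as much as film-free spores, for these fungi dried on from liquid. Other adhesives may do badly while looking undamaged. Spike your film with counted spores at realistic loads, and judge the filtration only after recovery comes within about twofold of a film-free control.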